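A peak 44 mass units too light can reveal that a molecule has exchanged bromine for chlorine. This happens to some electron-rich rings when hydrochloric acid is used to remove a protecting group, probably because the acid also reverses bromination.

In radioactive fluorine labelling, heat and base can scramble an amino acid ester's handedness. Switching to a neutral salt helps little, probably because it releases basic ions from the purification cartridge. Both recipes permit a second reaction, whose product resembles the desired one.

Exercise.

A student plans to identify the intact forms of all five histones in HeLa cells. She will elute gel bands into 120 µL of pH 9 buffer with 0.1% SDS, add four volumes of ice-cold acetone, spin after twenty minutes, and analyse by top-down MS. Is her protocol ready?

Solution. Look for ingredients that could react together before the measurement, since their products will be counted as sample components. Acetone is her useful but reactive reagent, like the hydrochloric acid, and the buffer supplies base, as the cartridge probably does. Acetone condensation is the likely source of the +98 Da satellites that follow, which would exaggerate her list of proteoforms. She may also detect no H1, a separate fact about this precipitation.

The protocol needs changing, because ice and a short incubation don't reliably prevent these effects. She should add 40 µL of 100% (w/v) trichloroacetic acid, leave the tube on ice for 30 minutes, and spin. H1 is retained and the pellet redissolves. Cold acetone should serve only to wash that acidified pellet twice, and be dried off before any basic buffer is added.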